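# Tobacco gets about three times more EMDV leaf editing as the rootstock than as the scion

Eggplant mottled dwarf virus (EMDV) is hard to inoculate mechanically into tobacco, but a grafted Nicotiana benthamiana partner can deliver an EMDV vector carrying Cas9 and a guide. You might put tobacco on top, expecting a growing shoot to import virus through the phloem. Instead, tobacco leaves are edited about three times more when tobacco is the rootstock, although nearly all grafts survive either way. More extensive infection of rootstocks is a likely but unproven explanation, and leaf age could also account for the gap.

The advantage holds for a phytoene desaturase guide delivered after the graft heals, and rootstocks also edit efficiently at berberine bridge enzyme-like genes in cultivar Hongda. The advantage isn't established for other guides, cultivars, viruses or hosts, or for donors infected before grafting, but this orientation is the place to start. Skip grafting where direct inoculation works well, as in N. benthamiana.

The following procedure works. Use insect-proof containment.

1. Wedge-graft an N. benthamiana scion onto a tobacco rootstock, using plants six to eight weeks old.
2. Heal for seven days at 27°C and 80% humidity under continuous light, then grow at 25°C with 16-hour days.
3. Rub sap from vector-infected N. benthamiana onto two scion leaves. Expect systemic symptoms in the scion after about two weeks and in tobacco two weeks later.
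4. Collect young, symptomatic tobacco leaves and measure indel frequency by amplicon sequencing.
5. Culture leaf discs without selection on Murashige and Skoog medium with 1 mg/L benzylaminopurine for four to six weeks, then root shoots without hormone.
6. Genotype every target copy and test for virus by RT-PCR. Expect about one regenerant in ten to be both edited and virus-free.
7. Self edited plants and repeat both tests on the progeny. Heterozygous and bi-allelic edits are inherited, but chimeric edits can be lost. Seed progeny appear virus-free, though this is less certain.

The fraction of edited regenerants is only about half the leaf editing frequency, in both tobacco and ungrafted N. benthamiana. Infection may impair regeneration, but this isn't proven, and shoots might simply arise from cells the virus rarely reaches. Antivirals help with a tomato spotted wilt virus vector, but don't assume they will here.

Regenerate at least twice as many shoots as leaf editing suggests, or three times for complete knockouts. Genotype the first 20–30 and adjust to your own rate.

When you graft to deliver EMDV, make tobacco the rootstock and inoculate the healed N. benthamiana scion.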